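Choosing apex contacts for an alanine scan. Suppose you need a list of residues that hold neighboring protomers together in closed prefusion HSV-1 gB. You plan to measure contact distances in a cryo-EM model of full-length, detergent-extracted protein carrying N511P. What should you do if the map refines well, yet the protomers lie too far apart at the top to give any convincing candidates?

Cause: The construct is in the open, primed conformation. Both N511P and H516P trap this state, possibly because proline penalizes the straight central helix that closed gB shares with postfusion gB. Further refinement or a looser distance cutoff will not recover the closed contacts.

Remedy: Restore the wild-type residue and collect new data. Unmodified gB is at least about three-quarters closed in detergent, so it needs no stabilizer for this purpose. Do not substitute H534F, which also abolishes the closed state. Adding S392C/A527C to a proline-free construct makes the sample uniformly closed, but it deforms the loop around residue 392, so wild type is the better source of native contacts.

Processing: Split the prefusion-like particles by 3D classification and fit both the closed and open wild-type models to every class. Reject classes with a split apex and a kink near residue 511. If those dominate even in wild type, review your extraction and processing. Otherwise, refine the sealed class with straight helices, and select residues for the scan from side chains within about 4 Å of an adjacent protomer.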